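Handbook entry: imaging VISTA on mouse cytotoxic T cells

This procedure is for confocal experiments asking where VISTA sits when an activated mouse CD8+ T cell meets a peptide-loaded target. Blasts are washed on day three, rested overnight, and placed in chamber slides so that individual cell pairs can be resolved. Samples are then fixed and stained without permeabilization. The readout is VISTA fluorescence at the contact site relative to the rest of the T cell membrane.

A quick attempt with cells rested sparsely on the slide would suggest that effectors have shut off VISTA and bring none to the contact. In fact, activated cells can express it for over two weeks. They lose it within a day when seeded below about 3 × 10⁶/mL, whereas dense cultures preserve it for at least three days. Step 2 matters most.

1. Calibrate your resting vessel with 0.5, 1, 2, 3 and 5 × 10⁶ cells/mL. Stain before seeding, after 24 hours and at the planned fixation time, then adopt the lowest density that keeps both signal and viability. The working threshold comes from one laboratory and may differ here.
2. After every wash or split, resuspend at or above that density. By default, the maximum volume in mL is the live count divided by 3 × 10⁶, so 9 million cells get 3 mL. One dilute night is enough to spoil the images.
3. Rest the cells in a flat-bottom 96-well plate, starting at 200 µL per well. In anything larger, aim for about 2 × 10⁶ cells/cm², calculated as concentration times volume divided by growth area. These amounts are extrapolated, and matching area is a precaution because cell contact may matter.
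4. Watch viability and medium color, since crowded blasts use up nutrients quickly. Feed by replacing part of the medium, because topping up dilutes them.
5. Dilute into the chamber only when the targets are ready, and fix as soon as pairs have formed. Imaging requires sparse cells, but loss can begin within hours. Use identical densities and timing for every group so that handling cannot create a difference.
6. Stain parallel untreated T cells at transfer and at fixation, alongside knockout or isotype controls. If VISTA has vanished from the whole surface, a dark contact site says nothing about its recruitment.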